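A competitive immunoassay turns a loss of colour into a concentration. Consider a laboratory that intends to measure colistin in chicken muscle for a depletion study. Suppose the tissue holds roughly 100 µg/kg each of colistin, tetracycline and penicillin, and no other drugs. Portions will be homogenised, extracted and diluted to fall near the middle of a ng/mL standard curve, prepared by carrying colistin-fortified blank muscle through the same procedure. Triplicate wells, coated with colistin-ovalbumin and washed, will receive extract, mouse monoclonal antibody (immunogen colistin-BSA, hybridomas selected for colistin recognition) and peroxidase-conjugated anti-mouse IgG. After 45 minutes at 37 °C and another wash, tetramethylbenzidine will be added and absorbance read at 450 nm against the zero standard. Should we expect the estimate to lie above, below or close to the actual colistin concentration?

The estimate would run high if something other than colistin kept antibody off the coated wells, so the two accompanying drugs deserve a look. Selecting hybridomas for colistin recognition does not itself prove specificity. However, colistin is a large, polycationic cyclic lipopeptide, whereas penicillin is a small anionic beta-lactam and tetracycline has a compact four-ring skeleton. Neither presents anything resembling its peptide ring or acyl tail. Since all three are at the same mass concentration, the other two would need a combined cross-reactivity of roughly 10% to raise your result by 10%. For such unrelated structures, I would expect well below 1%. A close relative such as polymyxin B would be a real concern, but your tissue contains none. Free drug is also washed away before colour development, leaving little opportunity to affect the peroxidase.

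An error in the other direction could come from colistin sticking to tissue or labware, and those losses can be substantial. Your standards, though, are fortified muscle taken through the same procedure, so they share both the losses and any matrix effect on binding. Only a difference in recovery between incurred and freshly added colistin would remain. That is possible, but its binding is largely non-covalent, and thorough homogenisation and extraction should keep the difference modest.

Adding the primary and secondary antibodies together is workable, because the signal still depends on how much primary antibody binds the coating. Using ovalbumin on the plate also avoids signal from recognition of the BSA carrier.

You should expect an estimate close to the actual concentration, about 100 µg/kg within ordinary immunoassay error, with no appreciable contribution from tetracycline or penicillin. This assumes the usual acid stop before reading at 450 nm and consistent dilution factors for samples and standards.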